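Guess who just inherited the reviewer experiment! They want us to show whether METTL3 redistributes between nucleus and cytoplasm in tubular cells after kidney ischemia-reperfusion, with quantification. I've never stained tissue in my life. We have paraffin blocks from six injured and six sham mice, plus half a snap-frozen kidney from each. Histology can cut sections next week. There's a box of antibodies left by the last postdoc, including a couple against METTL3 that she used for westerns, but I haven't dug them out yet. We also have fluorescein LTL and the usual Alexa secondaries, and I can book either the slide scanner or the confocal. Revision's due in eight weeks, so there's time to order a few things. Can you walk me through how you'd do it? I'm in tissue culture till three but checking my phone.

I'd do immunofluorescence on the paraffin sections with Proteintech 15073-1-AP, so check the box after three and order it if needed. Avoid staining with Abcam ab195352. It's fine for westerns but can miss cytoplasmic METTL3 in immunofluorescence, hiding the shift you're after, and antigen retrieval may not fix that. Use the confocal, which separates nucleus from cytoplasm better. Request 4 µm sections on charged slides, with spares.

Pilot on one sham and one injured kidney. Dewax, rehydrate and compare citrate pH 6 with Tris-EDTA pH 9 retrieval, for 20 minutes near boiling. Cool, permeabilize in 0.2% Triton for 10 minutes and block in 5% BSA for an hour. Try primary at 1:100 and 1:500 overnight at 4°C, then Alexa 647 secondary (1:500), LTL (1:200) and DAPI for an hour, with PBS washes after each. Far-red avoids most kidney autofluorescence. Include no-primary controls, and never let sections dry. Ideally, confirm cytoplasmic detection on paraffin-embedded cells with known cytoplasmic METTL3, with and without knockdown.

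Then stain all twelve together and image ten corticomedullary fields each, blinded, with fixed settings. In QuPath, measure nuclear and cytoplasmic ring intensities in proximal tubules, excluding casts. Injury strips the LTL-positive brush border, so use morphology too. Report both background-subtracted intensities and their ratio, comparing six mice against six.

Keep the frozen halves for a supporting fractionation western, which should agree in direction, remembering that freezing makes nuclei leaky. Aim to finish piloting by week three, leaving time for another antibody.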